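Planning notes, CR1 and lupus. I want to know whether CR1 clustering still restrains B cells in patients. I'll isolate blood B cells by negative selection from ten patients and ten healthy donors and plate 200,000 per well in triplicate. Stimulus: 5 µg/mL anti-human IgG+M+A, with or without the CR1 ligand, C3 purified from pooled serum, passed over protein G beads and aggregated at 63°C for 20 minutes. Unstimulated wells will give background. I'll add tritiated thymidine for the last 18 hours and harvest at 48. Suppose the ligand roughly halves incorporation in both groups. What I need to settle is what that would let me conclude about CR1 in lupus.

Let's draw two comparisons: ligand against no ligand within each donor, and then that ratio between groups. Patients may differ in medication, prior activation and B cell subsets, all of which change absolute counts. Because each donor supplies their own denominator, most of that cancels after background subtraction. It would fail if patient cells barely responded to the stimulus, but a measurable halving implies that we have a response to work with. Subset differences could shift the percentage somewhat, though they are unlikely to manufacture inhibition.

What would not cancel is anything else arriving with the ligand, since an artefact could halve both groups alike. Could denatured protein be responsible? Heating gives C3 a C3b-like, multivalent form that binds CR1, which is the intended activity, and ordinary amounts of aggregated protein are unlikely to halve proliferation by themselves. Engagement of CR2 would tend to enhance the response.

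The more serious candidate is contaminating immunoglobulin. Aggregated IgG could engage inhibitory FcγRIIb or soak up our stimulus, but protein G addresses that. IgM and IgA largely escape protein G, so let's size them. To neutralise much of 5 µg/mL antibody, we would need roughly microgram-per-millilitre amounts. With C3 at tens of micrograms per millilitre, that means contamination of several percent, which is unlikely in well-purified material and easy to check on the batch.

So we could reasonably conclude that CR1 clustering still restrains antigen receptor-driven proliferation in blood B cells from these patients, to about the same extent as in healthy donors at this ligand dose. A CR1-blocking antibody would make the attribution firmer. We would not have shown that receptor numbers or sensitivity are normal, since a strong ligand could inhibit well despite reduced CR1, or that the pathway is adequately engaged in the body. The finding is that the brake still works when we apply it.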